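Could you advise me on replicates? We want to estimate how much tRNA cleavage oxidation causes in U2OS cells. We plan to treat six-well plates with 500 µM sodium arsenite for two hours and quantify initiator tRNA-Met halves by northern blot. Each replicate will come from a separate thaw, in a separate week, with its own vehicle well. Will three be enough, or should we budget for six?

People usually worry about independence, but your separate thaws and weeks cover that.

Before counting, notice that you are equating a chemical with one of its actions. When a treatment does several things, repetition sharpens the estimate without revealing which action produced it.

Arsenite can generate halves even with the antioxidant N-acetylcysteine (NAC) present, so you could credit oxidation with a precise number that belongs to something else. You would also miss an oxidative contribution. Yield reflects both RNases escaping their inhibitor RNH1 and oxidative inhibition of the ligase RTCB, which probably mends nicked tRNAs. Arsenite detectably causes only the first, and hydrogen peroxide only the second.

Spend your replicates on 100 µM menadione for two hours, which causes both and whose effect NAC abolishes. Because laboratories report mixed results, run a pilot first: vehicle, menadione and arsenite, each with and without 5 mM NAC. The menadione halves should vanish with NAC while the arsenite halves persist. Confirm the rescue with a non-thiol antioxidant, as NAC can consume menadione directly. Then repeat the vehicle and menadione arms on three thaws, and use the spread of the antioxidant-sensitive signal to size the main experiment.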